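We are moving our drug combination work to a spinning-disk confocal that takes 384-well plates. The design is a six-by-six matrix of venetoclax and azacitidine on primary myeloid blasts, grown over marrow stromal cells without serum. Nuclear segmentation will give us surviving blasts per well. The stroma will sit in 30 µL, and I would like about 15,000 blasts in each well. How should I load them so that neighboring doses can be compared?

Load them in medium that stromal cells have already conditioned. Blasts arriving in fresh serum-free medium can lift the stroma and gather with it into dense clumps. Confocal optics will not prevent that, and the resulting counting errors could resemble a drug interaction.

Grow separate stromal dishes to about 70% confluence, rinse with PBS, and leave them in your screening medium for the three days before thawing. Seed the assay plates with washed stroma in fresh screening medium one day ahead.

At thawing, spin the dish medium to remove loose cells and use it at once, undiluted. For 15,000 blasts in 15 µL, prepare 1,000 cells/µL. Dispense gently onto the existing 30 µL, so that conditioned medium makes up one third. Apply the matrix in minimal volume 24 hours later, and image after another 72 hours.

These volumes are an untested adaptation, so titrate for continuous stroma and separable nuclei. Conditioning does not evidently shift drug responses, but confirm this against fresh-medium wells that stay intact. Some failures remain, so repeat plates with extensive holes or clumping.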